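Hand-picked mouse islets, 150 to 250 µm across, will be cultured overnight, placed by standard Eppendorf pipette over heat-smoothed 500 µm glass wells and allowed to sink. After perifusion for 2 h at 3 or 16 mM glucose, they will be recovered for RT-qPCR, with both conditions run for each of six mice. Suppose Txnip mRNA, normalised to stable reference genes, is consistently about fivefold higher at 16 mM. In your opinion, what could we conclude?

I'll trace the Txnip message from the islet to the final ratio. The islets recover overnight, then pass through a pipette and sink into the wells. Could that injure them enough to matter? They are at most half the width of a well, the edges are smoothed, and settling under gravity is gentle. I might lose a few surface cells on loading or retrieval, but both groups get the same handling, and RNA lost from ruptured cells takes reference transcripts with it. A fivefold artefact would need severe injury consistently confined to one condition, and I see no reason for that.

During perifusion, the message is being made and degraded. Glucose metabolism strongly activates Txnip transcription through ChREBP and its relative MondoA, and two hours is enough for a severalfold change. The cores of the larger islets could be somewhat short of oxygen, especially at high glucose, but flowing medium and the short exposure make that more likely to adjust the size of the response than to create it.

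At recovery, the transcript could keep changing until lysis. A few minutes is too short to generate this difference, and a delay in a common medium would tend to shrink it. Any islets left in the wells, or RNA left behind during extraction and reverse transcription, reduce yield, which the stable reference genes largely correct for. What reaches the PCR is a fair average over the islets' cells.

I would conclude that two hours at 16 mM glucose raises Txnip mRNA about fivefold relative to 3 mM in these mouse islets, as expected of a glucose-responsive gene, and that the islets remain responsive and yield usable RNA in this system. The comparison includes any fall at 3 mM from the overnight level, and it does not by itself establish a change in protein or identify the responding cell type.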